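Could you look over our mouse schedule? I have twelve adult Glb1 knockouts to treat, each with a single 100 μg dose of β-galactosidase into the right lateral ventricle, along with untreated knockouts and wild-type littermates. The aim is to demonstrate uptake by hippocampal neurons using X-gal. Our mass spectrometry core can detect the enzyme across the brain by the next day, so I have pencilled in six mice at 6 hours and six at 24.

Move both groups later. Mass spectrometry detects enzyme wherever it lies in the tissue, and neuronal activity lags well behind that spread. At your proposed times, you could spend all twelve mice and see little beyond blue vessels.

1. Collect eight mice at 48 hours, the earliest point at which you should count on neuronal staining.

2. Collect four at 72 to 96 hours in case arrival is slower. Onset is only loosely established, and the peak and duration are unknown. If the fibroblast half-life of about nine days applies, roughly three quarters of internalized activity will survive four days.

3. Stain both kinds of control alongside, using wild types for the neuronal pattern and untreated knockouts for background. Record CA3 and the other neuronal layers apart from vessels.

4. If colour is confined to vessels, wait for a later collection before altering the dose.

5. Blot spare tissue. A predominant band about 20 kDa below the injected precursor supports lysosomal delivery, though it cannot tell you which cells took up the enzyme.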